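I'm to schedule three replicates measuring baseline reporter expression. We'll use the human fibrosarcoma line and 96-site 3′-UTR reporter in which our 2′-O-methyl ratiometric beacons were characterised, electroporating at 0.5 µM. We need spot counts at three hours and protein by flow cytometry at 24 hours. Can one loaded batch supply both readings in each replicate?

Sharing a batch means that my baseline comes from cells with a probe bound to the active message all day. Labels can push living processes off their normal course, and if this one did, all three replicates would inherit the error. In this very line, beacons raise mRNA and protein, probably by stabilisation.

That takes enough probe, though: the rise appears at 1.6 µM and above. With this reporter, 0.8 µM or less causes no noticeable change in either mRNA or protein at 24 hours, and my 0.5 µM is already on the detection plateau.

One batch will serve. I'll electroporate on three separate days, split each batch between an imaging dish and a culture well, count at three hours, and run flow the next morning.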